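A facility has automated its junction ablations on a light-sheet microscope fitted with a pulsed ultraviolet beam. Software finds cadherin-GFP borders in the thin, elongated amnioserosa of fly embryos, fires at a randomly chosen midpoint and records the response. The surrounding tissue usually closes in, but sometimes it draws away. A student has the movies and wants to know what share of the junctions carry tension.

**1. Why can't the student simply count the cuts that draw away?**

The software sees only apical borders. In these overlapping cells, nuclei often extend beneath the borders, within reach of the beam. Nuclear hits are associated with outward movement, so the count could suggest tension where there is none. That association comes from one tissue, and its mechanism is unknown.

**2. How should the routine change?**

Add histone-RFP and acquire a stack through junctions and nuclei immediately before each shot. Reject targets above any cell's nucleus, allowing a margin based on the damage from pilot shots. Reimage afterwards and score nuclear damage blind to movement. Measure displacement by particle image velocimetry from one second before firing to five seconds after, and report hits separately.

**3. When would an outward response support tension?**

It must persist with nuclei spared. Program shots both over and clear of nuclei, then tabulate direction against damage. Uncut tissue should barely move, and a known tensed tissue should recoil. The original outward cases, lacking a nuclear channel, remain unexplained and possibly artefactual.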